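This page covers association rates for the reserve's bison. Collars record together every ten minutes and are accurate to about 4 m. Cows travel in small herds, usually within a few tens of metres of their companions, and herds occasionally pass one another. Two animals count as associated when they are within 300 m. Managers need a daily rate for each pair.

1. Compare the association distance with the position error. Smoothing animals individually can erase herd-mates' contacts when the two are similar. Here, shifts of a few metres leave companions far inside 300 m, so ordinary interpolation is suitable.
2. Fit a continuous-time movement model to each bison and predict on a common one-minute grid, because herds may pass between fixes.
3. Score each ten-minute block once if any minute qualifies, so that extra time steps do not inflate totals.
4. Divide by the days both collars worked, to allow for unequal coverage, and report those rates.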